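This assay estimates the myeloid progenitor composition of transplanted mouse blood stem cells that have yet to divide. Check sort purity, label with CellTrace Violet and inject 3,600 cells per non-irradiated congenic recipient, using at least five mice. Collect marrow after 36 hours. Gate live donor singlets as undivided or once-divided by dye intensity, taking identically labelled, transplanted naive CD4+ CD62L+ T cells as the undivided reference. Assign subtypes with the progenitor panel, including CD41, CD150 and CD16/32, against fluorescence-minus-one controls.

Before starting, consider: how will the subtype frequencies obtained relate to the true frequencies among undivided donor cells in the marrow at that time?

The measured frequencies should closely match the true frequencies among undivided donor cells, within counting error.

Overlap between dye peaks could in principle let divided cells into the undivided gate. To distort the composition appreciably, those cells would have to make up a substantial share of the gate and also differ markedly in subtype. Here, one division halves the CellTrace Violet signal, and a uniform sorted population normally labels tightly enough to resolve that step. The transplanted naive T cells help locate the undivided peak after the same time in vivo. Stem cells are also slow to leave quiescence, so at 36 hours in a non-irradiated host there is no large divided population to spill over. As a rough illustration, if 5% of gated cells had divided and a subtype's frequency in them differed by 20 percentage points, the estimate would move by only one point.

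That is less than the sampling error from the few donor cells recovered. Report each subtype as a percentage of undivided donor cells, with event counts for each mouse.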